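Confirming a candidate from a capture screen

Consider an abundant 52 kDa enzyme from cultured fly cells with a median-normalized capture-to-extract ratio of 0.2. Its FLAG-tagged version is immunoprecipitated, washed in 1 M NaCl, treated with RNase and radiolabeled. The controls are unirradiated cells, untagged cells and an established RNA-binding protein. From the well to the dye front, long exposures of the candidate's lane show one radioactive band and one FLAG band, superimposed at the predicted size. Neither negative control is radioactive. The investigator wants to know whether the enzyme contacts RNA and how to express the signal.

The natural first move is to measure radioactivity at the predicted size and divide it by the amount of protein recovered. For this membrane, that calculation is appropriate.

It becomes misleading when a weak hit owes its binding to a scarce form with a different mobility. Label then lies away from the main band, over a minor tag-reactive species that may take a long exposure to see. Each form needs its own score, and cleavage in the lysate must be excluded. In the present example, however, long exposures of the entire lane place all detectable label and tag together. There is no second species to score, and the standard analysis proceeds in five steps.

First, verify that the established binder is labeled after irradiation. This shows that the assay performed as intended.

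Second, inspect the inputs and the FLAG blot to confirm that irradiated and unirradiated samples supplied comparable amounts of enzyme. The absence of label without UV can then be attributed to the absence of crosslinking.

Third, draw a box around the radioactive band and subtract the counts in an equal box at the same height in the untagged lane.

Fourth, measure the FLAG band on the same membrane, choosing an unsaturated exposure, and calculate:

Labeling score = (band counts − background counts) / FLAG signal.

Fifth, repeat with independently grown cells and present the scores beside the uncropped images.

A reproducible signal that requires both UV and the tag supports the conclusion that the enzyme contacts RNA in cells. The score is neither an affinity nor the fraction of molecules bound, since crosslinking and end labeling vary in efficiency. The low capture ratio also remains unexplained. Weak affinity, poor crosslinking and a preference for RNA without a poly(A) tail are all compatible with this result.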